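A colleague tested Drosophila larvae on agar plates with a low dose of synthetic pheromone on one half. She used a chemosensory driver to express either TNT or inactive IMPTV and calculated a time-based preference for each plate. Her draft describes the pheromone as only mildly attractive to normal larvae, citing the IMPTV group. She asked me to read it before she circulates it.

Her "normal" larvae all express inactive toxin. That alone can lower attraction to somewhere between the non-expressing and silenced levels, so the pheromone may be more attractive than she thinks. She should repeat both groups alongside background-matched larvae carrying UAS-TNT and the driver's empty landing site, and report those larvae's mean as normal. Subtracting the IMPTV mean, with a Tukey confidence interval, will estimate any shortfall. Meanwhile, she should delete "only mildly," label the score as coming from IMPTV-expressing larvae, and state that normal attraction is unmeasured and could be higher.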